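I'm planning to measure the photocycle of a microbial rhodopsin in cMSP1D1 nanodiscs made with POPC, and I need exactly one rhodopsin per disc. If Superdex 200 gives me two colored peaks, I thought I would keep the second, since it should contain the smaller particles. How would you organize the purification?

Save both peaks separately, because smaller particles need not contain fewer proteins. Human VDAC1 in cMSP1D1 with DMPC:DMPG elutes as singles first and pairs second, with the pairs near mostly single-copy cMSP1D1ΔH5 discs. Neither order is established for your rhodopsin in POPC, so start by counting.

Remove empty discs, then run each peak on SDS-PAGE alongside known quantities of rhodopsin and scaffold. Twice the rhodopsin:scaffold molar ratio estimates copies per disc, so 0.5 suggests one. Confirm by cryo-EM, and measure the photocycle in whichever pool holds single copies.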